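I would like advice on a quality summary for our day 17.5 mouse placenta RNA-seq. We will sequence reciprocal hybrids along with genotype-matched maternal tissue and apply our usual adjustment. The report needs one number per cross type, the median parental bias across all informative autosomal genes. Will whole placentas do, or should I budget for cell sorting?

Whole placentas will do. Sorting is worth trying when you want to call a new maternal gene imprinted, because doubtful individual genes survive bulk correction. You need only the autosomal median, which a few such genes barely move, and correction largely removes the overall bias.

For each gene, take one strain's allele fraction when maternally inherited minus that when paternally inherited. Subtract c × r, where c is the contaminating fraction estimated from genes expected to be 1:1, and r is the gene's maternal-to-fetal expression ratio. Report the median and skip the sorting.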